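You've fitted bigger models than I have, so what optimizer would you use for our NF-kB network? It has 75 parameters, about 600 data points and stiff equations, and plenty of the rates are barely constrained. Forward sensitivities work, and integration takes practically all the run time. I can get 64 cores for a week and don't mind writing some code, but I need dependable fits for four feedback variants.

I'd use multistart trust-region optimization with a Gauss-Newton Hessian, such as fides through pyPESTO. Your sensitivities provide that curvature almost free, which usually saves many integrations over L-BFGS.

Fit log parameters with bounds spanning about six decades, and integrate at a relative tolerance of 1e-8. Keep the two-dimensional subspace solver, since exact full-space steps tend to find fewer good fits, probably by following the Hessian's errors. This varies by model, so time the same 64 starts with each solver and compare good fits per gradient evaluation. Then aim for 500 to 1,000 starts per variant. Trust a fit once about ten independent starts finish within 0.1 log-likelihood units of the best.

Also seed each variant with the others' best fits, so that optimizer luck doesn't decide your comparison.

If runs crawl, try fides' hybrid Gauss-Newton/BFGS update or weak priors on the loose rates. If they converge but the best value rarely repeats, as can happen with oscillatory data, switch to enhanced scatter search.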